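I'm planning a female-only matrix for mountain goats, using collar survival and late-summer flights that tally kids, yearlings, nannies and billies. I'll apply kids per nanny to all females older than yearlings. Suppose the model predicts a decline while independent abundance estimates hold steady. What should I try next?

Look at the input that depends on sorting similar animals at a glance. Any rate is diluted when outsiders enter its denominator, and it underpredicts if you then multiply by the insiders alone. I suspect that yearling goats of both sexes pass for nannies, in a share that changes between flights. That could produce a false decline even though yearlings have their own tally.

To check, compare recorded yearlings with the previous year's kids times their survival. With similar coverage, frequent zeros or shortfalls would support the suspicion.

You needn't find out how many were mislabelled. Divide kids by nannies plus all yearlings to get R, and set female kids to 0.5 × R × (A + 2Y). Here Y is modelled yearling females and A is older females, both at the census when those kids are counted. The 2 implies no breeding by yearlings. It puts back their male counterparts, assuming that flights encounter both sexes equally.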